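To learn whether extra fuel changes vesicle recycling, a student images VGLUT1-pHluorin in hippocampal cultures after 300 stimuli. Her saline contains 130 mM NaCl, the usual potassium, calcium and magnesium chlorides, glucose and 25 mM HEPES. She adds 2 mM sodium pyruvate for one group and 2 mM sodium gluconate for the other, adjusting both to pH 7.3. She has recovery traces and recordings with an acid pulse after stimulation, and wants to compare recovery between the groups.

Most people would first normalise the traces, fit their decays and compare the groups at the one matched HEPES concentration. Following the signal from its origin shows that this is right here.

Fusion exposes pHluorin to the bath and makes it bright. Endocytosis then encloses it with some saline, and proton pumping darkens it again. When most bath chloride has been replaced, pumping appears to stall early, and the enclosed buffer can determine the final pH. That situation calls for several substitutes and buffer concentrations. Here, both groups retain 130 mM NaCl, so every new vesicle captures the normal amount of chloride. The small gluconate addition displaces none of it, and the ordinary analysis can go ahead.

1. Select responding boutons by the same rule in both groups and subtract local background. Check unstimulated recordings for bleaching.
2. Brightness scales with expression and the number of vesicles released, so remove that scale. Calculate y(t) = [F(t) − F0]/[Fend − F0], where F0 is baseline and Fend is fluorescence at the end of stimulation.
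3. If the recovering signal disappears at a roughly constant fractional rate, then dy/dt = −(y − P)/τ. Integrating from y(0) = 1 gives y(t) = P + (1 − P)exp(−t/τ). Fit this for the recovery time τ and the remaining fraction P.
4. Recovery includes both retrieval and acidification, so use the acid pulses to separate them. Surface probe goes dark at once, while internalised probe fades as its vesicle acidifies. Fit that fading with an exponential, using an unstimulated pulse to establish background and exchange time. A time constant around 5 seconds is typical at room temperature.
5. Average boutons within each coverslip and compare the groups across independent cultures, reporting differences with confidence intervals.

A change in overall recovery with unchanged acidification points to retrieval. The student can make that comparison with the two solutions she already has.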